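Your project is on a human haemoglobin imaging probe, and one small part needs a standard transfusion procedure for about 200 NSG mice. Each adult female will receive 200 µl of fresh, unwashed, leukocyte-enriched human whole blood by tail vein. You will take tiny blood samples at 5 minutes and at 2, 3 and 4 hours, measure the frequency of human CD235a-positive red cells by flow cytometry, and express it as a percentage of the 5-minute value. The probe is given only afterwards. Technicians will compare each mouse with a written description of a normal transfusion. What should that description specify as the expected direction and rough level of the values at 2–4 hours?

The tempting description is a steady fall from 100%. NSG mice lack antibodies and haemolytic complement activity, but retain macrophages that remove human red cells, so eventual loss is not in doubt. The weak point is treating the 5-minute sample as the maximum, which requires the whole dose to be circulating freely by then.

Five minutes is ample for mixing, but also for trapping. Human red cells are larger than mouse cells and meet the pulmonary capillaries first. This inoculum also contains plasma, platelets and extra leukocytes, which favour aggregation, adhesion and temporary obstruction in lung and liver. Cells held there would be missing from the reference sample, and their release over the following hours would lift later values above 100%. Expectations drawn from washed red cells therefore transfer poorly.

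The objection is that trapped cells might simply be eaten. Some will be, but the absence of recipient antibodies and the strong binding of NOD SIRPα to human CD47 should restrain early removal. For illustration, if half the dose circulates at five minutes and three quarters circulates after release, the readout is 150% despite a quarter being lost. For this preparation and short window, I judge release likely to outweigh clearance.

Other influences are smaller. Tiny samples remove both species of red cell in proportion, and correction of the injected plasma volume does not alter their ratio. A partly missed injection lowers the starting frequency but largely cancels on normalisation.

Describe a normal transfusion as holding or rising above the 5-minute value at 2–4 hours, roughly 100–200%, possibly easing by the last sample. Technicians should not fail a mouse for exceeding 100%. I am moderately confident of the direction and less sure of the size, so the range should not be a rejection limit.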